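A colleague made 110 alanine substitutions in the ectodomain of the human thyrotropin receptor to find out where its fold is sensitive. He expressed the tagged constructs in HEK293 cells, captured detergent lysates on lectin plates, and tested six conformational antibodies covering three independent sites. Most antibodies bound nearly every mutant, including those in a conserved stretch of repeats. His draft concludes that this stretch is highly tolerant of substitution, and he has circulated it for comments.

Most people would first repeat the few failures and accept everything else as folded. That can confirm the failures, but it cannot uncover a defect the ELISA missed. The draft's conclusion rests on the passing mutants, so those need testing on membrane-associated receptor.

The number of mutants that look misfolded can change severalfold or more within a region when antigen presentation changes. Extraction might alter epitope exposure, or lectin might enrich an unrepresentative population. Neither explanation is established, and the evidence is too limited to predict which regions will be affected. He needs to check his own.

I would first have him verify that lysate and antibody concentrations lie in the linear range for wild type. He should then run all six antibodies on fixed, permeabilized cells by flow cytometry, titrating again and aiming for more than five times background. If the full set is impractical, the sample must include ELISA passes at conserved and buried positions.

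Both datasets should be scored as 100 × (mutant − mock)/(wild type − mock). After setting aside constructs with tag expression under about 40% of wild type, he should flag possible global misfolding wherever all six antibodies are under 50%.

Next, he should tabulate mutants by region as retained in both, impaired in both, or format-dependent, with replicates to rule out scatter around the threshold. Cytometry does not automatically win a disagreement. Surface delivery or hormone-stimulated cAMP would add independent evidence, although lost signaling can occur without misfolding.

Only then should he propose epitope residues among unflagged mutants, requiring under 25% for the test antibody and over 75% for noncompeting controls. He should inspect the structure for side chains that support a site from behind.

Without the cell measurements, the sentence should read, "These mutants retained antibody binding after solubilization and lectin capture." The claim of tolerance should come out.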